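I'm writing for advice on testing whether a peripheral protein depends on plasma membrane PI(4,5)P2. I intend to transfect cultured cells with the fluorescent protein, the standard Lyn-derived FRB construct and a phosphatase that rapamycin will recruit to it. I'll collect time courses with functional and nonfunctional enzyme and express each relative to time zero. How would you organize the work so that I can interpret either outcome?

Start by establishing what the FRB anchor does to your protein at rest. Lyn11-FRB reduces membrane localization of at least one protein in COS-7 cells, and how widely this applies is unsettled. Both your enzyme groups would share such a loss, and time-zero normalization would remove it from view.

Prepare protein-only and protein-plus-anchor cultures with equivalent expression, total DNA and time after transfection. Keep lipid reporters separate. Before treatment, divide mean membrane intensity by the sum of mean membrane and cytosolic intensities, and multiply by 100. Compare those unnormalized scores, using free EGFP as the lower limit.

Equal scores well above that limit let you interpret your time courses as a test of short-term retention. A reduced score makes a negative time course inconclusive.

In that event, move to cells without the anchor. Co-express constitutively active 5-phosphatase IV for 14 hours, including inactive-enzyme and protein-only groups, and confirm that it dislodges a PI(4,5)P2 reporter but spares a phosphatidylserine reporter. Take a loss confined to the active group as evidence of direct or indirect dependence.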